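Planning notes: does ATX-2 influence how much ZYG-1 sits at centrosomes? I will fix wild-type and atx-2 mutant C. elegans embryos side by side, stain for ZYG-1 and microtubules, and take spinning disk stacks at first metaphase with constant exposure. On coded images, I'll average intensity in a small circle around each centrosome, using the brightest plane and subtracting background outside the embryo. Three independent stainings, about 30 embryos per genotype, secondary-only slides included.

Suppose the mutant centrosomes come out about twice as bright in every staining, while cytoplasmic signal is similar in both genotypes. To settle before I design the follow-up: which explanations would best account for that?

ZYG-1 is made in the cytoplasm, and a small fraction docks at centrioles before leaving or being degraded. Fixation and permeabilisation retain bound protein better than soluble protein, and the antibody then adds some nonspecific signal that secondary-only slides cannot reveal. Similar cytoplasmic staining is therefore only modest evidence that total ZYG-1 is unchanged. A modest rise could be washed out or hidden in background, which matters because ATX-2 regulates translation.

At the imaging step, your circle collects centriolar ZYG-1, any in the surrounding pericentriolar material, and overlying cytoplasm. Subtracting background outside the embryo leaves that cytoplasmic contribution in both genotypes, which compresses the ratio. A small circle in one plane also misses the edges of an enlarged centrosome. Both effects would tend to understate the increase.

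Timing deserves a thought, since centrosomal ZYG-1 varies through the cycle and the mutant may divide slowly. However, you are matching embryos by mitotic stage, and metaphase is brief. An offset within it would need to be consistent and to coincide with a very steep change to yield twofold in every staining. That is unlikely, and extra accumulation during a longer cycle would still be a real increase at metaphase.

The best reading is that ATX-2 normally limits centrosomal ZYG-1, directly or indirectly. I would favour increased recruitment or retention, through more SPD-2 or a larger centrosomal scaffold, or through reduced local removal and degradation. Increased ZYG-1 synthesis comes next and remains open. For the follow-up, co-stain SPD-2 and SPD-5 to see whether ZYG-1 simply scales with the scaffold, include a centriole marker to express it per centriole, and measure total ZYG-1 independently, ideally with an endogenous tag. That tag would also allow photobleaching recovery, if bright enough, to distinguish faster arrival from slower departure.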